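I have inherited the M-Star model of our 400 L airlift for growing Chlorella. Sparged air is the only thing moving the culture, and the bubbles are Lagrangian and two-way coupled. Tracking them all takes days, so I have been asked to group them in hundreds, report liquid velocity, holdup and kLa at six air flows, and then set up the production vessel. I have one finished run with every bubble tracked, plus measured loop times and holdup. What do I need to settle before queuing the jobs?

My first instinct is to keep air flow and bubble diameter fixed, switch on parcels and check that kLa holds. That check could pass with the flow badly wrong. A parcel of N bubbles pushes on the liquid with N^n times one bubble's force, and M-Star has defaulted to a third-law coupling exponent of n = 0.5. My hundred bubbles would push like ten. Even parcels of 50 roughly halve circulation, yet kLa barely moves, because slower liquid retains bubbles longer and gains interfacial area.

So I will work in this order.

1. I will look up the exponent in our version and set it to 1, which should restore individual-bubble velocities at this scale. This matters most. Merely dropping to parcels of ten would still cost about a third of the velocity.

2. I will take the smallest parcel we can afford. Fifty should already run several times faster, and going larger saves less and less while biasing kLa further downward.

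3. I will compare time-averaged velocity, holdup and kLa, each separately, with the finished N = 1 run. For production, that reference may need a scaled-down vessel.

4. I will look for an unstable free surface and local gas fractions above one. At industrial scale, full coupling can put too much force into single cells. I could then try 0.9, remembering that the transmitted fraction is N^(n−1), or about 63% for N = 100.

5. If n has to stay below 1, I will run several parcel sizes and fit mean velocity to U = U₁N^β for that exponent and vessel. U₁ estimates the individual-bubble velocity, but only roughly, so I will report its uncertainty.

6. I will validate N and n as a pair against measured loop times and holdup. Production needs its own measurements, since a reduced exponent might mimic real swarm effects there, and I cannot assume that it does.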